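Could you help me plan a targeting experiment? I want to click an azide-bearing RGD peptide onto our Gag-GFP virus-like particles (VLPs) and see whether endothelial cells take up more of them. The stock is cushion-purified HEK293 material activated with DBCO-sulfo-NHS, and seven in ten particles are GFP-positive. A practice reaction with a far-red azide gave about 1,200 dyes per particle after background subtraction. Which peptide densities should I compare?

Postpone the density series until you know that the VLPs accept the label. Extracellular vesicles from the same cells can take nearly all of it, leaving you testing mostly undecorated VLPs.

Repeat the dye reaction on mock-transfection vesicles, with matched culture history and vesicle concentration. A load near 1,200/0.30 = 4,000 would let your nongreen minority explain everything. Confirm by microscopy, scoring the share of GFP spots that are also far-red. If both results point to vesicles, display RGD genetically or use vesicles as your carrier. Otherwise, base the series on the VLPs' own labelling.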